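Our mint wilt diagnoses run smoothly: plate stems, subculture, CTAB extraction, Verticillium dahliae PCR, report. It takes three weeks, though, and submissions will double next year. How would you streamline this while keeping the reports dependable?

I would test stems directly by qPCR and keep culture as the backup, so most reports go out in two or three days. Pool lower stem tissue from several symptomatic shoots, bead-beat, and extract in batches with a plant kit. Use a published V. dahliae assay with extraction blanks, a positive control and an internal control, since mint extracts can inhibit PCR.

Plate stems on arrival, but pursue them only when qPCR is weak, inhibited, or negative despite convincing symptoms. Before switching, run both workflows on 30 to 50 submissions, including negatives and light infections. Include DNA from the lookalike Gibellulopsis nigrescens too, since it can give the V. dahliae band with Df/Dr primers. If you use that pair, confirm positive cultures by ITS sequencing or report them as presumptive.

Without qPCR, run your existing PCR on quick lysates of growth picked from the isolation plates at five to seven days. That drops subculturing and CTAB, roughly halves turnaround, and needs less validation.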